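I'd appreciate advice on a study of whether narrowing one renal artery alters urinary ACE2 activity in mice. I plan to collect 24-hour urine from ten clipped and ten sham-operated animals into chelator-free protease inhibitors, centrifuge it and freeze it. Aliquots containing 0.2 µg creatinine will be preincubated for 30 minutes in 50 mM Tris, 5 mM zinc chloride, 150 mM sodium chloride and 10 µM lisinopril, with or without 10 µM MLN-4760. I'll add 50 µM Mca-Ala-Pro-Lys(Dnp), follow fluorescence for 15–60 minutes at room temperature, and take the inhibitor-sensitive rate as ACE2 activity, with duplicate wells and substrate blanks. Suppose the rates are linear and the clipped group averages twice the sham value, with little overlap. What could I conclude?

Urine contains other peptidases that can cleave this substrate, but to create your result they would also have to be substantially inhibited by MLN-4760. That compound is highly selective for ACE2, lisinopril suppresses ACE, and subtraction removes inhibitor-insensitive cleavage. Even at 10 µM, an off-target contribution large enough to explain a doubling is unlikely.

Your zinc concentration is much higher than the micromolar amounts usually needed, and it could depress activity or precipitate. I would check whether you meant 5 µM. However, both groups get the same buffer, with probably only a microlitre or so of urine per well, so given linear, inhibitor-sensitive rates, it should affect absolute values more than their ratio.

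Clipping could also alter the creatinine denominator, but excretion would have to halve to explain the result alone. At steady state, creatinine excretion follows production even when filtration falls, so this is unlikely without marked wasting. Your 24-hour volumes let you check it.

You could conclude that renal artery narrowing roughly doubles urinary ACE2 activity per unit creatinine at the time sampled. The result would not show which kidney supplied the enzyme, whether shedding, expression or leakage increased, or whether ACE2 activity within the kidney rose.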